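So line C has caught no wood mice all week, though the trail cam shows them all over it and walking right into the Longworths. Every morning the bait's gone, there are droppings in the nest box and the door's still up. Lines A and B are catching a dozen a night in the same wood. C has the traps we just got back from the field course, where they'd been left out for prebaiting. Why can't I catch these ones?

The prebait catches are almost certainly still on from the field course. They lock the doors open, so the mice can feed and leave.

Release the catch on each tunnel, set the door, then press the treadle lightly with a pencil. The door should drop and lock. If it doesn't, clear any seed, bedding or dirt from under the treadle and around the hinge. If it needs a firm push, lighten the trip setting and check for a bent wire. Swap any that still stick for working traps.

Your mice have now had a week of prebaiting, so put in plenty of food and dry bedding and expect a busy morning. Exclude this week's line C nights from your trapping effort, and note the prebaiting when comparing it with A and B.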